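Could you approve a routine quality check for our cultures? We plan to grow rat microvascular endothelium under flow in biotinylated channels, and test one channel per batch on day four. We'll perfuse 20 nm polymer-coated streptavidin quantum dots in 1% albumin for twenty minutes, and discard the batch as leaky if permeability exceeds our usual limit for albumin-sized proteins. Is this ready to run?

Your rule takes a limit set for one kind of tracer and applies it to another, presumably because a bigger object should find crossing harder. That holds when both must squeeze through the same openings. Something that can bypass those openings may pass readily however tight they are.

Your limit describes proteins moving between cells, whereas these dots appear to move through the cells themselves, possibly because of their coating. A healthy monolayer can give an apparent dot permeability about four times that of an albumin-sized protein. As written, the check is likely to make you throw away good batches.

Size ranks tracers only when they travel the same way, so change the tracer before you start. Use FITC-avidin, which at 67 kDa suits your limit and probes the junctions. Perfuse about 0.1 µM in 1% albumin, record the luminal intensity, then flush briefly and image every two minutes for twenty minutes. Divide the slope of the captured signal by the luminal intensity for the same segment, multiply by the channel's volume-to-area ratio, and accept or reject the batch on that value.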